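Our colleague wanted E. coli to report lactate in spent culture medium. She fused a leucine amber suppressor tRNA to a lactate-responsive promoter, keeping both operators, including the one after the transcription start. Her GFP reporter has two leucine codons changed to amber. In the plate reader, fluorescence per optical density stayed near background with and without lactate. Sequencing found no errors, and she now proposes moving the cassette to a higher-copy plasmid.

Insert a self-cleaving hammerhead ribozyme that cuts exactly at the front of the mature tRNA. Her present transcript begins with operator RNA, which can destroy suppressor activity. It is tempting to expect RNase P to treat this like an ordinary leader, but that expectation is unsafe, for reasons still unresolved. More plasmid would supply more of the same transcript, and deleting the operator would sacrifice repression.

She should retain both operators and place the hammerhead after the downstream one, where it can tolerate the preceding RNA. Its 5′ arm needs to be complementary to the first several bases of the tRNA. Nothing, including a restriction site, should separate the cleavage site from the tRNA. The cassette should end in a processable 3′ trailer followed by a terminator.

On the next plate, she should run the original and rebuilt versions with and without lactate. Adding a constitutively expressed suppressor will check her GFP, while a cleavage-dead hammerhead will check the explanation. A native leader is worth trying only as a side experiment, because its ability to restore activity is untested.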